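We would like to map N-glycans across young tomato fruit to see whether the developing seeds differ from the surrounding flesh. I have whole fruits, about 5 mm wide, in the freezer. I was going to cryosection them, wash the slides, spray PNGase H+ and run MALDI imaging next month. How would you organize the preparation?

These images form only where glycoproteins stay in place and the enzyme can reach their glycans. Unfixed plant cryosections may fail on either count and give nothing. Fix your fruits in 10% formalin for 24 hours, embed in paraffin and section. Dewax, rehydrate and steam for 30 minutes in citraconic buffer near pH 3. Dry without a water exchange, because PNGase H+ needs acid. The evidence is slim, comes from nodules and is mixed between labs, so confirm that one fruit yields xylosylated and core-fucosylated glycans first.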